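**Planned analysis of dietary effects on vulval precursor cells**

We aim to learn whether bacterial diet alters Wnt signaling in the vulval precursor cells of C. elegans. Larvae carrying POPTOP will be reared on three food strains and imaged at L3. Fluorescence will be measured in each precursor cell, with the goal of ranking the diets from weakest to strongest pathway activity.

Multicopy POPTOP intensity does not always move in step with Wnt activity. In the L4 somatic gonad, it can reach two to three times the wild-type level in warmed mutants of the activator LIT-1. That effect concerns another tissue and stage, and results vary by laboratory, so we will treat it as grounds for testing our own cells.

Temperature-sensitive lit-1 and wild-type larvae will be reared together on one diet and transferred simultaneously from 15°C to 23°C, with timing adjusted for L3 imaging. Unshifted cohorts will be included, and all comparisons will be stage-matched. An increase peculiar to the mutants will disqualify intensity as a sole measure. A decrease will make the customary interpretation plausible. Absence of change will prompt confirmation of LIT-1 inactivation and use of an alternative readout.

For each diet, we will divide background-subtracted fluorescence by the value on standard food, image GFP::POP-1 localization, and score subsequent vulval cell fates. Diets will be ranked by reporter expression, and a difference will be attributed to Wnt signaling only where localization and fate both corroborate it.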